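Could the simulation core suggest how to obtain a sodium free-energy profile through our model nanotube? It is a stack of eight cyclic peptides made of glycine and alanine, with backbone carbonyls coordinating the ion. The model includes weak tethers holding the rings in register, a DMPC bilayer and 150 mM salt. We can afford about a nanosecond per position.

The usual concern is that the stack will slide apart, but your tethers take care of that.

Short runs through a backbone-lined pore also bring to mind slow, unbiased motions that leave each window with an arbitrary mix of conformations. In a CLC exchanger, a phenylalanine pointing away from the ions can erase a stable state this way, so one needs a map per rotamer and torsional profiles at each occupancy. That requires a side chain with distinct rotamers, however. Glycine has only a hydrogen, and turning alanine's methyl group gives equivalent positions.

We will therefore use ordinary umbrella sampling, biasing the ion's axial position at 0.5 Å intervals with 20 kcal/mol/Å². We will check overlap and convergence as usual, and combine all the windows in one WHAM calculation.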